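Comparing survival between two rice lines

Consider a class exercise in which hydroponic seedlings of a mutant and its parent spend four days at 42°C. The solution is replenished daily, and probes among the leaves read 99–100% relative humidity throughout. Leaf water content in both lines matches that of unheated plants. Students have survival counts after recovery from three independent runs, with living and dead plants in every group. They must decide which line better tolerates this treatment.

Calculate the survival difference between lines within each run, then report its mean and confidence interval, treating runs as the replicates. Survival is the number alive divided by the number heated.

When days of severe heat are given in drier air, shoots can dehydrate despite submerged roots, and a second humidity is needed to assess how much survival reflects water retention. Here the air was saturated and the leaves stayed hydrated, so that concern does not apply. The ordinary comparison is sufficient, and a line with reliably higher survival is more tolerant under these conditions.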